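In whole-blood impedance aggregometry, the diluent that gives the larger response in citrated blood depends on the time since the draw. Citrate chelates calcium, so you would expect saline with 3 mM CaCl₂ to give more aggregation than plain saline, and from 30 minutes onward it does. At five minutes, however, plain saline gives the larger response to thrombin receptor activating peptide (TRAP).

With calcium, the five-minute TRAP response is about 30% below its 30-minute value, while with plain saline it is already at its 30-minute level. ADP shows no reversal. Its five-minute response is depressed with both diluents, by about a fifth with saline and a third with calcium, and the two give similar readings.

The cause isn't established. One guess is that activation during the draw briefly blunts platelet responses, although that would not explain why calcium lowers the early TRAP response.

The reversal holds for healthy adults' blood in 109 mM citrate, diluted 1:1 and tested on Multiplate with 32 µM TRAP-6. What happens between five and 30 minutes isn't established, nor is whether the reversal extends to further agonists, calcium concentrations or instruments, or to patients with antiplatelet treatment, platelet disorders or low counts.

If you can choose the tube, use hirudin with plain saline. It gives the highest responses and dips only about 10% at five minutes. Platelets clump roughly ten times more in hirudin than in citrate or EDTA, so count them in an EDTA tube. Hirudin and citrate aggregation values are not interchangeable.

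For routine citrate work, the usual approach is still right. Test 30 to 120 minutes after the draw, using 154 mM NaCl with 3 mM CaCl₂. Expect about 20 units more than with plain saline for either agonist, with TRAP still roughly 10% below hirudin.

If you must test citrated blood with TRAP at about five minutes, use plain 154 mM NaCl. Expect about 20 units more than with calcium, though still about 15% less than with hirudin. Whether this improves diagnostic accuracy isn't established.

A handling difference in the earliest run, such as diluent temperature or loading order, might contribute, which would change that advice. To check your setup, split one citrate tube from each of five or six donors. Run TRAP with both diluents, equally warmed, at five and 30 minutes, swapping channels between donors. If calcium gives more at both times, keep calcium. If saline gives more only early, wait 30 minutes and use calcium, or, when you cannot wait, use saline with its own reference range.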